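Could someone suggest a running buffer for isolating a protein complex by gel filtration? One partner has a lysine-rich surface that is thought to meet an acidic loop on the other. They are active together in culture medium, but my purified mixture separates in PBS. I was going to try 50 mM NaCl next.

Best answer: Go much lower. Dialyze, mix and run both proteins in 20 mM HEPES, 5 mM NaCl, pH 7.2, provided they stay soluble. Salt weakens charge pairing as the column dilutes your sample, so even 10 mM can undo a biologically active complex. Let the spare basic protein stick to the resin, and judge by co-elution on gels against single-protein runs. Evidence for that cutoff is limited, so raise the salt gradually afterward. Check for column artifacts by thermophoresis in the same buffer plus 0.05% Tween 20, using charge-neutralizing mutants to probe specificity.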